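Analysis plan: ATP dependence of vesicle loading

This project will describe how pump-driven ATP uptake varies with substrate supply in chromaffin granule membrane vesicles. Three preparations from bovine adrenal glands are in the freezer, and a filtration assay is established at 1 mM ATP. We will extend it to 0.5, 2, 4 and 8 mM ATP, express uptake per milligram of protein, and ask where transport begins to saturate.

Rationale. ATP and chloride will be varied together in a grid, because the best chloride concentration climbs roughly linearly with ATP over this range. A single buffer could inhibit the low-ATP samples or underactivate the high-ATP samples, and a saturation fit would mistake either effect for substrate dependence.

Reagents. Creatine phosphate and creatine kinase will maintain ATP. Magnesium will be supplied as acetate, and gluconate will balance the salts. We will exclude sulfate and phosphate, which cost about half the uptake at 3 mM, and phosphoenolpyruvate, which does so near 20 µM.

Primary analysis.

1. Each ATP level will be assayed at 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, summed over all reagents.
2. A matched concanamycin blank will be subtracted from every condition.
3. Each curve will be normalized to its peak to display the shift. We expect peaks near 5 mM chloride at 1 mM ATP and, tentatively, 10 to 20 mM at 4 to 8 mM ATP.
4. For each preparation, we will fit optimal chloride = a + b × [ATP], without extrapolating.
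5. Unnormalized peak uptake will be plotted against ATP alongside the fixed-chloride curves. Any Km will be reported with the chloride concentration to which it applies.

Controls. Oxonol V will track membrane potential. Roughly two thirds of its signal should persist at 100 mM chloride, so lost driving force would not explain a near absence of uptake there. Inhibited conditions will be corrected by reducing chloride, since nigericin does not rescue them. A chloride-free condition with potassium acetate and nigericin should retain substantial transport.

Limits. The expected peaks rest on limited replication, so our own titrations will take precedence. We will assign no mechanism to the shift, as free magnesium may contribute.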